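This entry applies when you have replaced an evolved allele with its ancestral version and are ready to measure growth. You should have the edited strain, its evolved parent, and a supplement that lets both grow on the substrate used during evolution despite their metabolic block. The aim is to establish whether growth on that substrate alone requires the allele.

1. **Leave the test substrate out of precultures.** Combine the supplement with another substrate that reaches the same side of the block differently. This matters most, because even supplemented test medium can enrich suppressors that make a required allele appear optional, especially when many mutations restore growth.
2. Compare candidate media, since experience is limited to one background and substitutes may also select. Require growth of both strains, an intact parental phenotype, and minimal escape.
3. Keep plates and stocks free of the substrate, and passage sparingly, to limit earlier selection.
4. Grow about eight verified colonies separately, because sister wells share suppressors. Give the parent the same medium.
5. Wash three times without carbon to remove nutrients, then inoculate at OD600 0.01. Supplement some wells to check viability.
6. Track cultures individually for at least five days, because averages mask escape. Viable, nongrowing revertants support necessity if the parent grows consistently.
7. Sequence the full gene in growing revertants, since new substitutions may differ. If it is unchanged, retest isolates and sequence their genomes.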